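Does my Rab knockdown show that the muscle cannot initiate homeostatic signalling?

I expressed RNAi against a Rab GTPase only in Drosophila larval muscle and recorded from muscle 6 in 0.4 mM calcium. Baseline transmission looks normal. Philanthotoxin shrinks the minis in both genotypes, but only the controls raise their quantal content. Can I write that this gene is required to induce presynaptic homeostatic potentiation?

Best answer: Not yet. A complete block in low calcium can disappear at physiological calcium, even with muscle-only RNAi and a normal baseline. Repeat both genotypes, with and without toxin, at 1.5 mM calcium under two-electrode voltage clamp, keeping magnesium unchanged. Divide mean evoked amplitude by mean mini amplitude to get quantal content, which should double if minis halve. Then incubate with toxin at 0.3 mM, switch to 1.5 mM and record immediately. Full compensation argues that induction was intact and that your knockdown makes expression of the response sensitive to calcium.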